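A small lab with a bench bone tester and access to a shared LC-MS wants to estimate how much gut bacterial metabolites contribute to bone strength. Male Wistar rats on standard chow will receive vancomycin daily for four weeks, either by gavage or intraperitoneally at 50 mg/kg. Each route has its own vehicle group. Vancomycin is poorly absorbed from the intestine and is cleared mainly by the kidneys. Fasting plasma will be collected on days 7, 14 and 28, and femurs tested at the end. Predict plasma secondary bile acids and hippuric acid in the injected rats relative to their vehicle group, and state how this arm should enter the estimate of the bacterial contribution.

The tempting prediction is that injected vancomycin bypasses the gut, leaves bacterial metabolites unchanged, and measures only the drug's direct effect on bone, which could then be subtracted from the gavage effect. However, poor absorption from the intestine does not prevent entry into it, and mainly renal clearance leaves room for some biliary or intestinal excretion.

A 300 g rat receives 15 mg daily. If just 1% reached the gut, an illustrative guess, that would put 150 µg into roughly 10 g of contents, or about 15 µg/g. Susceptible Gram-positive bacteria are inhibited at around 1 µg/mL. Binding would reduce the active concentration, but poor absorption keeps whatever arrives in the lumen, and dosing continues for four weeks.

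The clostridia that make deoxycholic and lithocholic acids are vancomycin-sensitive, so secondary bile acids will probably fall relative to injected vehicle, perhaps later and less than with gavage. Hippurate, which depends largely on bacterial production of benzoate from chow, will probably fall too. That prediction is weaker, because any vancomycin kidney injury would reduce its clearance and could mask the drop.

Route-specific vehicles account for handling and injection stress, but not for this gut exposure. If both routes suppress the relevant metabolites and change bone strength similarly, subtraction would give nearly zero even when bacteria explain the whole effect. The subtraction is also mismatched, since gavaged rats have very little systemic exposure, and any renal or direct skeletal effects in injected rats would be removed from a group that scarcely experienced them. Unchanged plasma markers would not repair that mismatch.

Using the injected arm as a bacteria-spared control therefore carries a serious risk of distorting the estimate. It should be reported separately as a mixed systemic and probable gut exposure, with the planned LC-MS showing how far its metabolites fell. The estimate should come from gavage versus its own vehicle, described as the effect of disrupting vancomycin-sensitive bacteria, of which metabolite changes may be only a part.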